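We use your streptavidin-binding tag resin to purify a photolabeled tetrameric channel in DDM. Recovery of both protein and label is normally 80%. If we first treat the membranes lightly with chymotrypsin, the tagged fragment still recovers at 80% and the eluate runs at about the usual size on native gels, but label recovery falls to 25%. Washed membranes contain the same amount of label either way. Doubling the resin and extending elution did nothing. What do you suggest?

Most likely, chymotrypsin has cut between the tag and the labeled site, and the labeled piece separates from the tagged one in DDM. It stays in the membrane during washing, but is lost during extraction or on the column. The resin is doing its job, since the tagged fragment recovers normally. A native gel can miss the loss of a few helices or even a domain, because the complex keeps most of its mass and bound detergent and lipid contribute so much to the apparent size.

Two other possibilities are that the labeled piece aggregates or extracts poorly, or that labeled channels are a small minority that is cleaved more readily and loses its tag. Bulk protein recovery would not reveal either.

To distinguish them, run digested and undigested samples together, and measure label in the extraction pellet, extract, flow-through, each wash, eluate and an SDS strip of the resin. Run whichever holds the missing label on native and Tricine SDS gels, without boiling, and blot for the tag. Include the eluate and unfractionated digest on the SDS gel to see which labeled bands were lost.

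- A small, untagged labeled species in the flow-through or washes suggests the piece has dissociated. Try GDN, digitonin or LMNG with cholesteryl hemisuccinate, keep everything cold, and use brief washes with lipid added. Label trailing through successive washes particularly favors shortening them.

- Label in the flow-through at full tetramer size means those channels have lost their tags. Reduce the digestion or move the tag to the other terminus.

- Label in the pellet or stuck on the resin points to poor extraction or aggregation. Digest less and screen detergents.

The most direct fix is to purify the intact channel first, where you already recover 80%, then digest the eluate and load it straight on a gel. Retitrate chymotrypsin, starting around 1:1000 to 1:100 by weight, because cleavage can differ in detergent. If you must digest in membranes, stop with fresh 1 mM PMSF before solubilizing so that cutting cannot continue.

Keep the flow-through and washes. If you are mapping the binding site, the released fragment may be just what you want, and the eluate alone could point to the wrong region. Check that excess unlabeled ligand reduces the fragment's labeling, and identify it by mass spectrometry, since other labeled proteins can flow through too.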